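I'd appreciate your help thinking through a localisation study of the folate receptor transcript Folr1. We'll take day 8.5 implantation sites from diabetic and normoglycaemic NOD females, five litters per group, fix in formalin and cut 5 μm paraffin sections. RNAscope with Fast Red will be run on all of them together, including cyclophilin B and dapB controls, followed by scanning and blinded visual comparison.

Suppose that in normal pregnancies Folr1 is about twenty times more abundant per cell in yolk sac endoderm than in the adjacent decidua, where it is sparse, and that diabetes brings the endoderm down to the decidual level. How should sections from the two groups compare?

RNAscope amplifies each detected transcript into a discrete dot, so abundance is read from dots per cell. Fast Red dots can merge at high expression, which could hide a modest difference between two strongly stained tissues, but a twentyfold fall to a sparse level is easily seen by eye.

Normoglycaemic sections should therefore show yolk sac endoderm crowded with red dots or clusters, standing out against decidua with only scattered dots. In diabetic sections that contrast should disappear, with the endoderm as sparsely labelled as the neighbouring decidua. With comparable cyclophilin B staining and essentially blank dapB sections, a blinded observer should readily separate the groups.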